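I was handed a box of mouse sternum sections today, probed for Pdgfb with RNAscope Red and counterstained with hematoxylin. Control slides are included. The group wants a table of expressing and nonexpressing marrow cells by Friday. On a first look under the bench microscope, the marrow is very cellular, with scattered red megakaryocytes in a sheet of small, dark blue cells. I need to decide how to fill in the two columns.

The nonexpressing column is the one I can't trust yet. Those small cells are nearly all nucleus, and a few red dots could vanish against so much hematoxylin. Going by brightfield, I would catch the megakaryocytes and probably undercount everything else. Fortunately, the red product also fluoresces, so I'll take these very slides to a scope with a Cy3 cube. I'll photograph each field both ways, find the cells in brightfield, and tally their dots in fluorescence against an identically exposed negative control. No cell goes into that column until I've checked its fluorescence.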